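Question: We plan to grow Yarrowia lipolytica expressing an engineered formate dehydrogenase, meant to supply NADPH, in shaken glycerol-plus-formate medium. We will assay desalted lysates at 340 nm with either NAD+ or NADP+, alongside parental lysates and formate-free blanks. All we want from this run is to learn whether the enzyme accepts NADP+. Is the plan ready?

Best answer: Background from native dehydrogenases is the obvious concern, but your parental lysates and blanks account for it.

The setup does resemble one in which an addition hurts cells while helping them. Formate hampers respiration, and an NADPH-generating enzyme can push reactive oxygen species high enough to erase its growth benefit. Reports are mixed, so anyone judging such a construct by growth should check their strain and its parent with and without an antioxidant.

For that cancellation to mislead, however, the measurement must combine benefit and damage, as biomass does. Yours asks whether a reaction occurs in an extract, with substrates that you provide. The cells may well be stressed, but poor growth won't change which cofactor the enzyme accepts.

Run it as written. Load equal protein, take initial rates, and look for formate-dependent NADP+ reduction above the parental background.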